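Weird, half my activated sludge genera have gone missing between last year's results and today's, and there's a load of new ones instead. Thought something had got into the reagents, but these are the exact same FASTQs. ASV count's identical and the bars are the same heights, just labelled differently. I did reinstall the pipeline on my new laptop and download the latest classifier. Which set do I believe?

Both are probably right, because the new classifier has most likely renamed the same organisms. Identical FASTQs rule out your reagents, and matching ASV counts and bar heights point to the taxonomy step. Database releases regularly split and rename genera, and switching between SILVA and a GTDB-based reference such as Greengenes2 changes even more.

To confirm, join the two taxonomy tables by ASV sequence or feature ID and compare the twenty most abundant. You should see old names mapping consistently to new ones. In QIIME 2, the provenance of last year's files will help identify the classifier you used. If many ASVs have instead become unassigned or jumped to unrelated lineages, check that the download covers your amplified region and that the confidence threshold is unchanged (the default is 0.7). BLAST a few if you're still unsure.

For activated sludge, I'd reclassify everything against the current MiDAS database, which is curated for wastewater and links names to known functions. Keep last year's classifier if you need continuity with something already reported, bearing in mind that it may need the old software version.

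Whichever you choose, use it for every sample, record its version, and keep the old-to-new name table. Your ASV-level diversity results stand, but rerun anything grouped or filtered by taxon name.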